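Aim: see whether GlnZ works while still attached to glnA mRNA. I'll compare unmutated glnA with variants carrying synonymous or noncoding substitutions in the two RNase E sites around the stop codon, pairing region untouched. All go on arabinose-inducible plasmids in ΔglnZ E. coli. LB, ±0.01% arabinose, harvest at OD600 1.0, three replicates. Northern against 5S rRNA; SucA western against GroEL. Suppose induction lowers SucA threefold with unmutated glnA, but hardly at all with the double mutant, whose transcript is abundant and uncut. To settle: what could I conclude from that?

The double mutant's transcript is abundant, so its failure to repress is not a shortage of RNA. It carries the same pairing sequence, and the Northern shows that the substitutions did block processing. Comparing each construct with its own uninduced culture accounts for baseline differences between the plasmids.

Substitutions near the stop codon could also change how much glutamine synthetase is made. Would that matter? To explain this result, the threefold drop in SucA would have to come largely from the enzyme, and the substitutions would have to remove nearly all of that effect. Neither is likely. The protein sequence and translation start are unchanged and the message is plentiful, so I would expect at most a moderate change in output. These cells are also in LB, with ample amino acids, where added glutamine synthetase contributes little to nitrogen supply and its activity is held down by adenylylation. A moderate difference in its amount has no convincing route to abolishing SucA repression, whereas losing the free form of an RNA that pairs with sucA explains it directly. I can set that worry aside.

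For the figure, I'll plot induced/uninduced SucA, normalised to GroEL, for all three replicates of each construct, beside the Northern. If the single-site variants still release some GlnZ, they should keep some repression. The experiment does not say why the attached form works poorly, whether through folding, nearby ribosomes or Hfq loading, and a barely changed western signal leaves room for slight residual activity.

The conclusion is that, under these conditions, GlnZ has little or no effect on SucA while it remains part of glnA mRNA. It needs to be released by cleavage at the RNase E sites to repress sucA efficiently.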